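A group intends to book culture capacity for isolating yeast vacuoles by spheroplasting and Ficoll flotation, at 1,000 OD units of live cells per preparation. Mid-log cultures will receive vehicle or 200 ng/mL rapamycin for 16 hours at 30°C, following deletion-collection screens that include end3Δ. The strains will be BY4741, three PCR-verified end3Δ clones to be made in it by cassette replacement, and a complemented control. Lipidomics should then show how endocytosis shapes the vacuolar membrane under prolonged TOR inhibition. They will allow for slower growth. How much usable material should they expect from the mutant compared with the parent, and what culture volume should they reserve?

Allowing for slower growth covers a mutant that makes the same usable cells in more time. Here, though, the cells must also survive 16 hours of rapamycin and then come through spheroplasting with their vacuoles intact, and optical density reports neither.

Rapamycin mostly arrests the parent without killing it. Adapting to that arrest involves remodelling the plasma membrane and recycling material through the vacuole, and end3Δ is impaired in the endocytosis that contributes to both. It also has actin and cell wall defects. There is therefore a real risk that it dies during prolonged treatment while still contributing to the OD. Inclusion in deletion screens doesn't exclude this, since a growth score need not distinguish arrest from death, and a collection strain may carry suppressors that fresh deletions lack. Three verified clones and complementation will show whether a defect belongs to END3, but won't supply any more material. The usual temperature sensitivity is a smaller concern at 30°C.

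Digestion adds another uncertainty. Long TOR inhibition tends to toughen the wall against lytic enzymes, while the mutant's abnormal wall could make it either harder to digest or more prone to bursting. Even equal numbers of live cells may give quite different vacuole yields.

For scale, a treated parent harvested at OD 2 would need about half a litre per preparation. A mutant reaching OD 1 would need one litre if fully viable, but ten litres at 10% viability. At that point extra volume would be a poor remedy, because membranes from dead cells could contaminate the float and masquerade as a lipid phenotype.

I would not assign a mutant-to-parent ratio or reserve the full capacity yet. Once the clones exist, they should run one small-flask pilot of all strains, with vehicle and rapamycin, measuring OD, dye-exclusion viability and spheroplasting at about 4, 8 and 16 hours. If the mutant stays largely viable and digests well, they should reserve 1,000 divided by its live OD, in millilitres, scaled up for digestion losses. If it doesn't, they should shorten treatment for all strains to the longest time it tolerates and size the booking from that.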